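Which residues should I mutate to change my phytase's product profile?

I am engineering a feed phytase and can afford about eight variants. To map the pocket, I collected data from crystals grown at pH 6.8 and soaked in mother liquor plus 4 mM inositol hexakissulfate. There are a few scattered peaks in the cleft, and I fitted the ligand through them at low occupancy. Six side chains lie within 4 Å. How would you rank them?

Best answer: Start by measuring how your inhibitor's IC50 varies with pH, then remake the complex where inhibition is strongest. Those peaks may be water or ions, so the contact list could waste all eight variants. Sulfated analogues can give up around two orders of magnitude in potency across 2.5 pH units and be absent where phytate itself binds.

Hold substrate fixed and assay from 6.8 to well below the activity optimum. For competitive inhibition, Ki = IC50/(1 + [S]/Km), using your substrate concentration and the Km at that pH.

Keep your growth condition, but soak briefly in a new solution at the best pH the crystals can bear. Use roughly 0.6 M buffer and inhibitor approaching its solubility limit, and carry both unchanged into cryoprotection at the same pH.

Once an omit map shows the complete molecule, use the axial sulfate to fix its orientation. Then prioritize noncatalytic residues touching the groups outside the cleavage position.

The precedent for this is slim. If your curves show tight binding at 6.8, investigate competing salts or packing instead.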